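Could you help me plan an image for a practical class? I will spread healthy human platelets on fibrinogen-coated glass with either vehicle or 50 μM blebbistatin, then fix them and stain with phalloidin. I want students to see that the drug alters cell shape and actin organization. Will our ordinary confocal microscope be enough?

Yes. Confocal images miss the loosening caused by mild myosin inhibition, at a few micromolar blebbistatin, which matters when someone wants to call the cytoskeleton intact. Your 50 μM is well above the roughly 16 μM at which morphology starts to show the effect, and visible change is all you need.

Spread both samples for 60 minutes at 37 °C, fix in 3% paraformaldehyde for 15 minutes, permeabilize and stain. Take confocal images with matching settings, and have the students compare cell outlines and actin alignment between the two.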